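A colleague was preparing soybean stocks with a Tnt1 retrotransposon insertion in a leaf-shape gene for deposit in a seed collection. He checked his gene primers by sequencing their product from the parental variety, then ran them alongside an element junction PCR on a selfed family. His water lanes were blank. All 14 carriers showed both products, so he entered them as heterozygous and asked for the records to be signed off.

Hold the records until the gene product from those carriers has been sequenced. Soybean retains duplicates of most genes. The parent's intact target can outcompete such a duplicate, but in an insertion homozygote the duplicate may amplify instead and give a band of the expected size. Neither of his controls tests this. The family also warrants doubt, because the chance of no homozygotes is (2/3)^14, about 0.3%.

He should align the related copies and compare each read with them and with the genomic part of his junction product. Target bases support his entry. Consistent bases from a duplicate identify a probable homozygote. He should then redesign with more 3' mismatches to that duplicate, verify that only the suspected homozygotes lose the band, and keep one as a negative control.

If everything is on target, the insertion itself is suspect, although the cause remains open. He should test both junctions and prefer another allele.

Any stock deposited as homozygous should first show the junction in all of about 16 unselected selfed progeny.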